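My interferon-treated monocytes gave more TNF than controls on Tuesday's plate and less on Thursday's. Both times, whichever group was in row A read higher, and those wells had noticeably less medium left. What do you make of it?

This looks like evaporation at the plate edge. Row A lost water, concentrating the TNF and possibly stressing the cells, so the result followed position. Neither plate tells you yet what interferon does, and correcting for volume won't undo any effect on the cells.

For the repeat, I would do the following:

1. Use only the inner 60 wells of a 96-well plate, and fill the perimeter with 200 µL of sterile PBS.
2. Intermix treated and control wells across rows and columns, with at least three of each per donor.
3. Culture in 200 µL, fill the incubator's water tray, and keep the plate away from the door. A breathable seal helps if losses continue.
4. Harvest 4 to 6 hours after stimulation if you use LPS and the design allows, since TNF is already plentiful by then.
5. Check that volumes look equal at harvest, and intermix the groups on the ELISA plate too.

To confirm the explanation, put identically stimulated cells in row A and a central row of a spare plate, then measure remaining volume and TNF. A 20% volume loss alone raises concentration by 25%. A much larger difference suggests that temperature or osmolality is also changing secretion.

If the direction still flips with a balanced layout, compare donors and the interval between interferon and stimulation.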